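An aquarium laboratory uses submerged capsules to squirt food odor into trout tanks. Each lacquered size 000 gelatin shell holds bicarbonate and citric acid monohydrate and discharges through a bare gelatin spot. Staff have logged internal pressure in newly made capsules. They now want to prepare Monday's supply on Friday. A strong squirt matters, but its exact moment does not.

Burst pressure marks the point where rising gas pressure meets the outlet's strength, and wet gelatin appears to lose strength as it soaks.

**Why would drying the acid weaken the squirt?**

With little tank water crossing the lacquer, the reaction relies partly on water in the crystals. Removing it delays bursting until the outlet is softer, which can more than halve the pressure.

**What should staff do on Friday?**

They should keep the monohydrate and work in air at 15–19% relative humidity. There they mix bicarbonate and acid at 1.2:1 by mass, fill each shell with 420 mg, seal it with UV-curing glue and heat-seal it in foil. Storage is at room temperature without desiccant, because chilling or desiccating shells embrittles them.

**How can they tell whether it worked?**

Performance in tank water is unproven, so they should compare pressure curves from at least five fresh and five stored capsules. Later firing at similar pressure is expected. Clumps and wall holes suggest reaction over the weekend.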